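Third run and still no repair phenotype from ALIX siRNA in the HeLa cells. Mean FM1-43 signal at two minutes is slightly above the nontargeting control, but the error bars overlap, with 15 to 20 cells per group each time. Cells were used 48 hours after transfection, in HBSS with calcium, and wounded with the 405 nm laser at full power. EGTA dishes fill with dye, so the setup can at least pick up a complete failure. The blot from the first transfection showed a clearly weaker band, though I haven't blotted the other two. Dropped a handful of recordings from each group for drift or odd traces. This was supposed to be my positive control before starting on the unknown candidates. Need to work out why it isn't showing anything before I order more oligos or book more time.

My best bet is that full power makes wounds too large to show much ALIX dependence. ESCRT repair matters mainly for small wounds, roughly under 100 nm, and EGTA only shows that I can detect total failure. Next most likely is insufficient knockdown, since a weaker band could leave plenty of ALIX and two runs are unverified. Third, the analysis could be hiding a modest effect, either because two minutes is too early or because the odd traces I dropped were the cells that failed to reseal.

I'll start with the existing movies, since that costs nothing. With labels hidden, I'll restore everything except true technical failures, such as lost focus, then compare full curves, late slopes and the fraction of cells still taking up dye, counting ambiguous traces as undetermined. Each run gets compared with its own control, as overlapping error bars don't settle this. If the ALIX traces keep climbing while controls flatten, the readout was the problem.

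Next I'll blot any leftover material, plus a fresh transfection at 48 and 72 hours, against 100, 50, 25 and 12.5% control lysate. I want at least 80% depletion. If it falls short, I'll transfect twice at about 20 nM, 48 hours apart, and assay a day or two later. New oligos only make sense if that fails.

Then I'll book one session to titrate the laser on control cells, trying about 25, 50 and 75% power at fixed duration. I want the gentlest shot that reliably admits dye, with a plateau in calcium and continued filling in EGTA. At that setting I'll record for five minutes, aiming for about 30 cells per group, alternating dishes and blotting a sister well. If many traces stay ambiguous, as they can after partial knockdown, I'll map cells on a gridded dish and score which are missing an hour after wounding. That's a myotube readout and may not hold in HeLa, so I'd check that unwounded neighbors stay attached and test the remaining cells with a viability dye.

If verified knockdown still does nothing with small wounds, I'll switch my positive control to CHMP4B knockdown or brief expression of dominant negative VPS4, watching for toxicity. Meanwhile, intermediate calcium concentrations would show whether the assay can detect a partial defect at all.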